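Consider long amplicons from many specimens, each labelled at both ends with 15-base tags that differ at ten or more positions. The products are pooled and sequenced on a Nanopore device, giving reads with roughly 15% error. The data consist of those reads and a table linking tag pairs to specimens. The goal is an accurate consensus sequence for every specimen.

Require both tags, each within two edits. The reason follows from the noise. Separation d protects against k errors when 2k + 1 ≤ d, apparently permitting four. Yet tags average 15 × 0.15 ≈ 2 errors, some exceed four, indels erode separation, and flanking sequence offers false matches. Generous matching therefore mixes specimens, and consensus error can grow roughly tenfold. Depth must come from additional sequencing: accept no fewer than 30 filtered reads per specimen, and budget for 100 or more. Pipelines vary, so compare subsampled consensuses with independent references to locate your plateau.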